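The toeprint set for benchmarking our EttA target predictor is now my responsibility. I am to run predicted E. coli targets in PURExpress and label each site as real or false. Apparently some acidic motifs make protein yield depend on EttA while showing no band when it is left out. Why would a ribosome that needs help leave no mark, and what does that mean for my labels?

The reason is not yet known. The ribosome may leave the message, or it may pause too fleetingly or loosely to block reverse transcriptase. The effect itself is real in this system, and on aceB active EttA gives no band either. Labels based on those two treatments would penalise correct predictions.

I can locate the sites without knowing the cause, because ATPase-deficient EttA-EQ2 reveals them. Each candidate will get buffer, 5 µM EttA and 5 µM EQ2, with 1 µM mRNA and 2 µM EttA-free ribosomes in the ΔRibosome kit for 15 minutes at 37 °C.

I must also avoid false positives, since EQ2 produces an initiation band irrespective of the motif. I will mark that position with thiostrepton and repeat the treatments after changing both acidic residues to Asn or Gln.

Reporter response will determine whether a message is a target. A band that disappears on neutralisation will determine its site. Responsive messages without such a band will go into the benchmark as targets with an unmapped site.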